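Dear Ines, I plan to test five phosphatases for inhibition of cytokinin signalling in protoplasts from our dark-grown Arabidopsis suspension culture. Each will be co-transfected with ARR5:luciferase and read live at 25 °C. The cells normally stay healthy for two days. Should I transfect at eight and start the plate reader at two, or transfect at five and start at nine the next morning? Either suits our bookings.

Most people would worry about the protoplasts dying during the longer wait, but yours comfortably outlast both schedules.

The more important difference is how long the reporter is expressed before you stimulate it. When a readout depends on a protein that is made even at rest, waiting lets a stock build up, and a later burst of synthesis can be hard to see on top of it.

That is probably why an overnight rest raises basal light and removes most of the visible induction in these cells. With the morning start, your no-phosphatase control would barely respond, and a real inhibitor could look just like it. Letting the luciferin equilibrate for longer is not something to rely on as a rescue.

Take the same-day schedule, which starts readings six hours after transfection. You also need another plasmid, because even then the reporter alone may gain under ten percent in integrated light. The cells' own B-type response regulators appear to be limiting, and supplying ARR2 enlarges the hormone-specific signal roughly seven- to thirtyfold.

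Give each 200,000 protoplasts 3 µg reporter, 1 µg ARR2 and 1–2 µg phosphatase plasmid, equalising total DNA. At two, split each transfection between two wells, add luciferin to 200 µM and start reading. At three, add 1 µM trans-zeatin or mock, then record for ten hours. Compare each candidate's zeatin-minus-mock area with that of ARR2 without candidate.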